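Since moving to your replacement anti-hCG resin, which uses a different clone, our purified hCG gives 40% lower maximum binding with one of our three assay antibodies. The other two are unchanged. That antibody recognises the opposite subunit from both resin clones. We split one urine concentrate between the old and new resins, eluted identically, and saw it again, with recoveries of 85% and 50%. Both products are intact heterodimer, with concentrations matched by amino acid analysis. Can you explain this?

Most likely the new clone recovers a different subset of your hCG, given the drop from 85% to 50%. Urinary hCG contains glycoforms, nicked forms and terminally trimmed forms, all of which can remain heterodimeric. If the new resin favours forms that your third antibody recognises poorly, maximum binding falls at equal protein concentration. The epitopes needn't share a subunit, because the whole dimer is selected, and the selected molecules can differ in glycosylation or nicking far from where the resin binds.

The quickest test is to find the missing hCG. Pass the new resin's flow-through over the old resin and assay the eluate with all three antibodies. Enrichment for the affected epitope would confirm selective capture. If little hCG is there, try a stronger elution of the new resin, neutralising immediately, as it may be retaining the most reactive forms. Binding alone won't tell you whether glycans are responsible. Reducing SDS-PAGE will reveal nicking, and isoelectric focusing will show shifts in sialylation. Overall profiles can hide changes at individual glycan sites, so use glycopeptide mass spectrometry if you need to identify the forms.

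Less likely, leached antibody is masking a neighbouring epitope across the subunit interface. Check by spiking a blank eluate from the new resin into the old product. If binding falls, prewash the resin and add a size exclusion step.

If stronger elution restores both yield and binding, adopt it. If capture is selective, more resin is unlikely to help, so keep your old column in service and ask us about the original clone or an alternative to test on the same concentrate with all three assay antibodies.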